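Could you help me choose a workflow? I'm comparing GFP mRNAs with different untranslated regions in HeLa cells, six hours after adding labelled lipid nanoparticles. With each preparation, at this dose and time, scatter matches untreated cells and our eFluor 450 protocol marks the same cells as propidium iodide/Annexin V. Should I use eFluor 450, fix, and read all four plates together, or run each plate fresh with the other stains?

You would be trusting one dye to remove cells that the delivery itself might injure, and overlooked casualties can pass for poor expressers. Lipid nanoparticles can do this by producing cells with low forward scatter, almost normal uptake and little reporter. eFluor 450 can miss half of those, while propidium iodide and Annexin V catch essentially all.

That error needs damaged cells that escape the dye. Your preparations give no extra scatter population, and the stains agree on treated cells under the very conditions you will use.

Take the first route, which keeps the harvest times consistent. Stain with eFluor 450, wash, and fix every plate alike. Then exclude debris, doublets and dye-positive cells, and compare GFP among the rest.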